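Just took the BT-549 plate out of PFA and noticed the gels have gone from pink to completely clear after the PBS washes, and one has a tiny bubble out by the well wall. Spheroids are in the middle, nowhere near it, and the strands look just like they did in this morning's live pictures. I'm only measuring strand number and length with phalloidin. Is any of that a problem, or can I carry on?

You can carry on, as neither is a problem. The pink was phenol red from the medium washing out, and a tiny bubble by the wall won't affect strands in the middle. Leave it alone, since poking it could tear the gel.

If you don't already have a staining routine, this is a good start:

1. Permeabilize with 0.3% Triton X-100 in PBS for 30 minutes.
2. Stain with phalloidin at the supplier's dilution, plus 1 µg/ml DAPI, in 1% BSA for two hours at room temperature or overnight at 4°C, in the dark.
3. Wash three times in PBS for 15 minutes each, and image within a few days.

Clear gels are easy to aspirate by accident, so remove the washes by hand from the well edge.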